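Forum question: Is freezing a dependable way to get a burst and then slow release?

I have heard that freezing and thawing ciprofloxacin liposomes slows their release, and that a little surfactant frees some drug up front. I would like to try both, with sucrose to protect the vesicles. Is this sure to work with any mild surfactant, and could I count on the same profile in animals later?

Best answer: It works in vitro for 80–90 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes frozen once, with up to 0.2% polysorbate 20 or 0.3% Brij 30. Freezing roughly halves early release, and the surfactant chiefly contributes free drug, although more Brij 30 also raises the rate somewhat. Check before relying on that profile in animals.

The surfactants are not interchangeable. Those two thaw clear, but at the bench polysorbate 80, sorbitan monolaurate, sorbitan monooleate and poloxamers L44 and L62 leave agglomerated lipid despite sucrose, for unknown reasons. With any different surfactant, lipid or drug, test-freeze beside unfrozen and surfactant-free frozen controls, inspect at thawing and thirty minutes later, and measure burst and rate.

Total free drug would confuse those two quantities. After thawing, the burst is R0 and the rate is 100 × (R30 − R0)/(100 − R0), using percentages free at zero and thirty minutes in 50% serum at 37°C.

For the liposomes described above, go ahead with 4:1 sucrose to lipid by weight and 0.05–0.1% polysorbate 20, equilibrated for thirty minutes and frozen in liquid nitrogen.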